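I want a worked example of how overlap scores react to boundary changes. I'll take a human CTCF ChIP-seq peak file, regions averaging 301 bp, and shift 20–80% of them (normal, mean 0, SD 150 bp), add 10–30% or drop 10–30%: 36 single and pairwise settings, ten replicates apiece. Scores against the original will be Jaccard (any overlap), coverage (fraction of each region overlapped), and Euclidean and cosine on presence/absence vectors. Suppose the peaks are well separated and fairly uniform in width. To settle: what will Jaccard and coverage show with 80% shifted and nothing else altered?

Follow one 301 bp peak through the procedure. It has a 20% chance of staying put and scoring perfectly on both measures. Otherwise it moves once, keeping its width, by an average absolute distance of about 120 bp (150 × 0.8). Coverage registers every base of that move, whereas any-overlap Jaccard notices nothing until the peak has travelled its whole width.

That takes a shift of two standard deviations, which happens about 4.5% of the time. With 80% shifted, roughly 3.6% of all peaks lose their partner. Each leaves an unmatched region in both files, so Jaccard is about 0.964/1.036, or 0.93. For coverage, a shifted peak loses about 117 bp on average, once you cap the loss at its full width, and so retains 61%. The overall mean is 0.2 + 0.8 × 0.61, or about 0.69.

A displaced peak could land on a neighbour and get credit for the wrong match, but that needs neighbours within a few hundred bases, which your well-separated peaks exclude. Width variation could also matter, because narrow peaks escape more easily: a 200 bp peak loses contact in about 18% of shifts. You would need a substantial narrow fraction to change the picture, and fairly uniform widths should only lower the scores slightly.

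Expect Jaccard of roughly 0.93 and coverage of roughly 0.69, with very little spread among your ten replicates if the file holds tens of thousands of peaks. This makes a good worked example, since Jaccard reports that nearly all the peaks still touch their original positions while coverage shows that almost a third of their bases have been displaced. Label your Jaccard as region-based, because a base-pair version would give about 0.53 on the same files.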